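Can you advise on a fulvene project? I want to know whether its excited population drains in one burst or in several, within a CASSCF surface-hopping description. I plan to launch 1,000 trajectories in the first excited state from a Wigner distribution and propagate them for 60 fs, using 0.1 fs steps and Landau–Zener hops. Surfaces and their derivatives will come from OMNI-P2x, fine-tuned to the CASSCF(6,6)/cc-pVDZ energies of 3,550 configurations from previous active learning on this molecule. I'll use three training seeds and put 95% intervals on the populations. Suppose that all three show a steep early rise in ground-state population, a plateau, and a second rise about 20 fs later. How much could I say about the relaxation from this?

Landau–Zener surface hopping moves each trajectory on one surface and allows a hop when the energy gap passes through a minimum, with a probability set by the gap and its curvature in time. It needs no coupling vectors, so a model supplying energies and their derivatives is sufficient. The timing of population transfer mostly reflects when the nuclei reach the crossing region, while the amount transferred depends on the fine detail of the gap.

In fulvene, excitation weakens the exocyclic C=C bond and sets off a coherent stretch, together with ring distortion, that carries the ensemble towards a sloped intersection. Population remaining in the excited state swings back and returns. A stretch of roughly 1,500 cm⁻¹ has a period of about 22 fs, which fits your spacing well.

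The point to weigh is that you fine-tune on energies alone, so the forces are inferred, and all three seeds could share an error. To invent a second burst, though, that error would have to create a coherent return to the crossing or hold back a large population that should have left on the first pass. That is unlikely with a pretrained model and 3,550 configurations selected by active learning for this small molecule, over only 60 fs. Modest errors would more plausibly move the plateau height or shift the steps by a few femtoseconds. The 0.1 fs step resolves the motion comfortably, and 1,000 trajectories give 95% sampling intervals of at most about three percentage points.

Provided the second rise clearly exceeds that margin, you can say that, within this description, the excited population drains in stages, with at least two bursts about 20 fs apart, consistent with repeated passage through the intersection region. Report the onset and size of each step, with the intervals and the spread between seeds, in place of a single exponential lifetime.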